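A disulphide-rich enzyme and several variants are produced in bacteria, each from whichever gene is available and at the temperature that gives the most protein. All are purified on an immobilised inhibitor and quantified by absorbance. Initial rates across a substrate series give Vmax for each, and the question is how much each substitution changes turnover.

Absorbance counts every enzyme molecule, whereas rate reflects how well each works. Let f be a preparation's average activity relative to properly folded enzyme. Then Vmax = f × kcat × [total enzyme], so:

apparent kcat ratio = true ratio × f(variant)/f(parent).

Inhibitor binding does not guarantee f = 1. Codon usage and expression temperature can move apparent kcat severalfold, presumably through f, although the evidence covers one enzyme. For f to have a fair chance of cancelling, use one gene background and one expression temperature. Since mutations may also alter f, check independent preparations by active-site titration.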